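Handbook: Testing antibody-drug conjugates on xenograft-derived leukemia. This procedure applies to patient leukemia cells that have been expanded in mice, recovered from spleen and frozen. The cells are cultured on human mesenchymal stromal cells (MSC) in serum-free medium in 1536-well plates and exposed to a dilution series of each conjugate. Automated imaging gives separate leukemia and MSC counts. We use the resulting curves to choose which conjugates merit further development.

Always prepare MSC-conditioned medium for plating. Leukemia cells delivered in fresh medium can strip the feeder layer into clumps that defeat segmentation and spoil potency estimates. Neither intact stroma-only wells nor an earlier good run rules this out.

1. Seed separate MSC dishes in growth medium about six days before thawing, to allow time for growth and conditioning.
2. Three days before thawing, at about 70% confluence, rinse with PBS and switch to serum-free screening medium. Rinsing limits serum carryover.
3. One day before thawing, seed 900 washed MSC per well in 4 µL of fresh screening medium, so that no exchange is needed later.
4. On thawing day, collect the dish medium and centrifuge it to remove floating MSC. Immediately suspend the leukemia cells in the undiluted supernatant. This is the step that replaces the risky fresh-medium suspension.
5. Keep the medium in the wells and gently add 2 µL of suspension, yielding one third conditioned medium. Density equals cells per well divided by added volume, so 5,000 cells require 2,500 cells/µL. Titrate numbers to obtain unbroken stroma and distinguishable nuclei.
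6. Coculture for 24 hours and inspect for holes, which can appear by then. A slight early drop in viability is possible and should even out by day four.
7. Add conjugates in minimal volume, to keep the medium composition steady, and image 72 hours later.
8. Check again for clumps, and examine vehicle wells for low MSC counts and scattered replicates. Repeat strongly detached screens, because conditioning does not prevent every failure.
9. Validate with several samples in both fresh and conditioned medium. Where both layers hold, final viability and half-maximal concentrations should agree about as closely as independent repeats.

Do not skip validation. The mechanism is unknown, the supporting evidence is thin and rests on one MSC line, and the benefit is unconfirmed for this application.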